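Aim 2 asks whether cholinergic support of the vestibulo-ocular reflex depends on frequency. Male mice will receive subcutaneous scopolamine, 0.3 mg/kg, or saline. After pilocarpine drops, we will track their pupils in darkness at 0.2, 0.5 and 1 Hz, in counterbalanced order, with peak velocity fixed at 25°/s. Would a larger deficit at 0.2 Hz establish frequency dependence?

Reviewer's comment. Fading alertness might seem to favour one frequency, but counterbalancing answers that. My concern is that the intervention antagonises part of the method. When a treatment occupies the receptor that a preparatory drug must reach, only the controls are properly prepared.

Scopolamine will keep pilocarpine from adequately contracting the muscarinic sphincter. At fixed peak velocity, the slowest rotation produces the widest eye excursions, so an enlarged pupil may be clipped by the lids most at 0.2 Hz. The predicted pattern is plausible, but bad tracking could imitate it.

The applicants should also curb the adrenergic dilator, adding brimonidine 0.2%/timolol 0.5% to pilocarpine in both groups and at any baseline. Its benefit is reported but unquantified, so they should pilot 1–2 μL at injection, with pilocarpine five minutes later and recording fifteen minutes after that. The claim would be persuasive if the deficit persists with matched drops, diameter-corrected calibration and continuous tracking at 0.2 Hz.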